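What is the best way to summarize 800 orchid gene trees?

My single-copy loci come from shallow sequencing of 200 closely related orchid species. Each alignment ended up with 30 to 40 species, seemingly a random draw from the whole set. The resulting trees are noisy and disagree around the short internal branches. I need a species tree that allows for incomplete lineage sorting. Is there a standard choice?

The standard choice is hybrid weighted ASTRAL, but your alignments omit 80–85% of species. Although it beats ASTRAL-III when 20–60% are randomly absent, the order can flip at your level, even with noisy trees.

Put your untouched trees through Asteroid, unweighted ASTER and ASTRAL-III, then flag conflicting clades. Asteroid usually does best among them, and ASTRAL-III gets shaky past 90% absent. Do verify that random draw, because loci concentrated within clades suit support-weighted ASTRID. The flip is not widely established, so simulate with your own coverage if you want confirmation.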